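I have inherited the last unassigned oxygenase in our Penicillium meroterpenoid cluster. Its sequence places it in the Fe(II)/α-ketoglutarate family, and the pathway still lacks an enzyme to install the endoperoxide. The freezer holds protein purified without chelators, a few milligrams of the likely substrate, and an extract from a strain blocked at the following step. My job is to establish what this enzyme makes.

Ordinarily I would add 100 µM Fe(II) and hunt for the right mass, but that could hand me the wrong compound. Unbound iron can open a peroxide bridge, and the rearranged molecule weighs exactly the same.

My main reaction will therefore rely on whatever iron came through purification. I will use about 10 µM protein, 250 µM substrate, 2.5 mM α-ketoglutarate and 4 mM ascorbate in 50 mM Tris-HCl at pH 7.5. The FeSO₄ goes into a comparison tube only. Both get 2.5 hours at 30 °C, with earlier samples and no acid in the quench.

I will overlay the traces for gains of 31.990 and 47.985 Da with those from the blocked strain. Any peak that displaces its equal-mass partner when iron is present is suspect. The precedent is thin, so I will also treat a little product with Fe(II) and ascorbate without protein.

Should the unsupplemented enzyme do nothing, I will load it with iron and desalt it. Product identity will decide which condition I scale up.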